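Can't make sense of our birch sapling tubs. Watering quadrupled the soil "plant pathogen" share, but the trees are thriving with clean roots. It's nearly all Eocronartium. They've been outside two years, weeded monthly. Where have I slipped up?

Your lab work is probably fine. Eocronartium is a parasite of mosses, which databases count as a plant pathogen, and it is not known to harm birch. Watering has most likely encouraged moss, which monthly weeding easily leaves behind, and some went into your cores.

Score moss cover in each tub, or use old photographs, and compare it with the Eocronartium share. If there is no obvious moss, check for a thin green film and BLAST the sequence to confirm the name. Sequencing the moss and underlying soil separately would settle any doubt.

Recalculate the pathogen share without Eocronartium, report it separately, and check the hosts of the other main contributors. Next time, remove the moss and top centimetre of soil before coring, doing the same in every tub.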